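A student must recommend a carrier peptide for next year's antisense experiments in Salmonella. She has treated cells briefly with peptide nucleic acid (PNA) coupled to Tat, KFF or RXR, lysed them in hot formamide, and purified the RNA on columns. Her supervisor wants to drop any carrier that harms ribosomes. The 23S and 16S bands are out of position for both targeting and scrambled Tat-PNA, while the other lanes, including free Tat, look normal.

**1. Should she drop Tat?**

This gel does not justify it. Hot formamide extraction after Tat-PNA treatment can change the apparent size of rRNA despite column purification. The scrambled lane argues against an antisense effect, but cannot separate general toxicity from an extraction artifact.

**2. Why do the normal lanes fail to vouch for her extraction?**

None of them came from cells exposed to intact Tat-PNA. Free peptide and other carriers can miss the problem, so each conjugate needs its own check. Bound conjugate might alter migration, although that explanation is untested.

**3. What should decide her recommendation?**

She should divide each treated culture, and an untreated one, between formamide and lysozyme lysis. For the latter, she incubates RNAprotect-stabilized pellets in TE (pH 8.0) containing 0.5 mg/mL lysozyme for 5 minutes at room temperature, adds 3.5 volumes of RLT, and brings ethanol to 60%. She purifies everything on miRNeasy columns and runs equal masses on a denaturing gel. If lysozyme restores alignment with untreated RNA, Tat remains a candidate.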